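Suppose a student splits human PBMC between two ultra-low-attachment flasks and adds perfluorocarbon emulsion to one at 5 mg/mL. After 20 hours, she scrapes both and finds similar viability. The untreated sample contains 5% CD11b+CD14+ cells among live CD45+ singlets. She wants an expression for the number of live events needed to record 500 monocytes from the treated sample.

With baseline fraction b, N live events ordinarily contain Nb monocytes. However, a monocyte registers only if it leaves the flask and displays CD14. Labeling may compromise either without reducing viability, multiplying the observed fraction by r. The count becomes T = Nbr, so N = T / (br).

Assuming r = 1 gives 10,000 events, but plan on r being only 0.05–0.12. Taking 0.05 gives 500 / (0.05 × 0.05) = 200,000.

This range is thinly supported, so measure r and absolute monocyte recovery in paired cultures from several donors.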